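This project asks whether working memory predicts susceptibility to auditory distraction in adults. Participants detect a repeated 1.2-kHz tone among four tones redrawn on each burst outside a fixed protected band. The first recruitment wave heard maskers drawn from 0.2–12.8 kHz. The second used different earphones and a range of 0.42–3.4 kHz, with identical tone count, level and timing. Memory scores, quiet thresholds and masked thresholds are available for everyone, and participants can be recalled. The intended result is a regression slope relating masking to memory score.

We will estimate the slope separately for each masker range, using masked minus quiet threshold as the outcome. Pooling after a density correction of a few decibels would be inadequate. Restricting sparse random tones to three octaves around a signal can add roughly 20 dB of masking, because listeners who previously heard the signal separately lose that advantage. Those already heavily masked may change little. Individual differences can therefore shrink, flattening the slope in a way that no constant offset repairs.

Because the size of this shift is uncertain, recalled participants will complete both ranges, interleaved on the original earphones. Staircases will allow for the expected rise. We will include a broad condition matched to the narrow one in tones per octave, and a reference with four tones within a third of an octave of the signal at unchanged level and timing.

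We will report each wave's spread and the proportion of participants near quiet. If narrow-range thresholds cluster near the reference, a weak second-wave slope will not be taken as evidence that memory is irrelevant.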